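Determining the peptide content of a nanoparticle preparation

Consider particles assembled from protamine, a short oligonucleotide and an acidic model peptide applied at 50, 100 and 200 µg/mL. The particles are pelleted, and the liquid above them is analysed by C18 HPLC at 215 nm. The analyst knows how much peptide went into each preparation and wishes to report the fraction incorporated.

Most analysts would begin by calibrating with peptide in water. Without protamine, however, some peptide may linger in the instrument until the following injection, even with a gradient approaching pure acetonitrile. Residual protamine protects the supernatants to varying degrees, so free peptide is overestimated. Arithmetically, losing a tenth from the standards alone makes 25% loading appear to be about 17%.

The remedy is to add 75 µg/mL protamine to standards and supernatants alike, always after particle removal because it could alter binding. Prepare at least four standard levels in independent duplicates. Combine 190 µL of each solution with 10 µL of 1.5 mg/mL protamine. Using pre-spike concentrations, calculate loading (%) as 100 × (1 − supernatant/applied).

The evidence is qualitative and limited to one peptide and instrument. Verify the remedy by injecting protamine-only blanks after spiked and unspiked top standards, and check recovery from a real supernatant. Increase the spike if carry-over survives it or further protamine enlarges the peptide peak. Turbidity or coelution makes the spike unsuitable.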